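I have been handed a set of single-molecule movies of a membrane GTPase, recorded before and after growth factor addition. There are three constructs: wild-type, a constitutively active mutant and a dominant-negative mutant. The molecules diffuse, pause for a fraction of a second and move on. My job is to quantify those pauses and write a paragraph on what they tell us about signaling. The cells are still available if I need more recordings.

I should track the upstream activator and the effector under the same stimulation before equating pauses with activity. Binding to any slow partner can stop a molecule, and my dominant-negative may hold its exchange factor tightly. In the KRAS pathway after EGF, SOS1 is trapped roughly twice as much as BRAF. That probably explains how inactive S17N can outrank both oncogenic and wild-type protein.

For each construct, I will list the free and bound states and estimate trapping as Σ pᵢfᵢ, where pᵢ is the share of time in a state and fᵢ is that state's trapped fraction. I can then compare this with measured paused time over tracked time. My baseline will be serum-starved wild-type, since the dominant-negative could come out highest.

If it does, I need a GTP pull-down and two-color imaging with the exchange factor. Low loading plus colocalization would point to unproductive upstream binding. Labs disagree about this effect, and it may vanish with weak activator recruitment, so I will deplete the exchange factor before naming it as the cause.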